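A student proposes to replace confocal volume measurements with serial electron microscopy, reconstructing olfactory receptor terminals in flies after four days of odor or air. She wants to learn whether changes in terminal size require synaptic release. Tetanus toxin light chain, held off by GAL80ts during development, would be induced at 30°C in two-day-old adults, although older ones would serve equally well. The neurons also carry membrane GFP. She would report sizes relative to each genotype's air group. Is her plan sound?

**1. Does the finer resolution make her comparison trustworthy?**

It does not, because she is still measuring morphology. Tetanus toxin can damage fly olfactory receptor axons despite being restricted to adulthood, so full induction risks presenting injury as a consequence of silencing. Reconstructing only the easily traced terminals could make matters worse by leaving out damaged ones. Reporting relative sizes would also conceal any shrinkage shared by the odor and air groups.

**2. How should she prepare the animals?**

She should look for the least induction that can be shown to stop output. To begin, she can raise active-toxin and inactive-toxin flies at 17°C, keep them there for eight days after eclosion, and transfer them to 27.5°C for the four days of odor or air. The suggestion that older flies and cooler induction reduce damage comes from informal experience with a single driver. The schedule is thus a practical first attempt, and it may leave some injury.

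Because fixed tissue cannot report transmission, she should image projection neuron responses in identically treated siblings. A weaker driver might leave release working at 27.5°C.

**3. What must she see before investing in reconstruction?**

She needs intact axons together with a confirmed block. She should first score GFP-labeled axons and raw glomerular volumes in coded sibling brains, then keep the same blinding and absolute units for the micrographs.

Damage in both genotypes points toward heat, overexpression or genetic background. Damage confined to the active toxin calls for trying older animals or a lower temperature, followed by a fresh test of transmission. If the axons are spared only where release resumes, she cannot tell toxin injury from a possible need for release in axon maintenance, and should compare another way of silencing. Once a schedule passes both checks, she should keep it and begin sectioning.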